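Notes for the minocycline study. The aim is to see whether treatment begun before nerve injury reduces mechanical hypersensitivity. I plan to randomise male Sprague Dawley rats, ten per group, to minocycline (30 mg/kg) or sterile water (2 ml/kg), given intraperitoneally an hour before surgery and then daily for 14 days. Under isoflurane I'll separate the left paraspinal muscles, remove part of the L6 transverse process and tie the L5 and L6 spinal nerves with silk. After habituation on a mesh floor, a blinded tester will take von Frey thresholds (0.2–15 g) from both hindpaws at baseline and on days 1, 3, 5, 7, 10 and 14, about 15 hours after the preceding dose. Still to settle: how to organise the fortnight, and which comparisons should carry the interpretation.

My first question is whether muscle separation, bone removal and daily water injections could sensitise the paw without any ligation. They might contribute, particularly in the first few days, but probably little beside the large, sustained fall that follows tying L5 and L6. Roughly half a millilitre of water in the peritoneum should equilibrate quickly. More importantly, both groups get the same surgery and injections, so these cannot create a treatment difference. I would need shams to assign the hypersensitivity specifically to ligation, but I don't need them to ask whether minocycline reduces it.

Could sedation or abdominal irritation from minocycline suppress withdrawal and resemble relief? Testing 15 hours after dosing makes a large acute effect unlikely. Weight, activity and the right paw give me checks, although right-paw thresholds near the 15 g ceiling will say little about reduced responsiveness.

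I'll therefore keep the two groups. After habituation and baseline testing, I'll operate in staggered cohorts containing both treatments, then dose at about 18:00 and test at about 09:00. To preserve that interval on day 1, I'll operate late in the day and time each test from the preoperative dose. Exclusions, such as foot dragging from L4 damage, will be fixed beforehand. The main comparison will be minocycline against vehicle for left-paw log thresholds across days 1 to 14, accounting for baseline and repeated measures. The vehicle group's fall from baseline and its left-right difference will confirm that the model worked. Persistently higher left-paw thresholds with minocycline would mean that treatment begun before injury reduces hypersensitivity while dosing continues.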